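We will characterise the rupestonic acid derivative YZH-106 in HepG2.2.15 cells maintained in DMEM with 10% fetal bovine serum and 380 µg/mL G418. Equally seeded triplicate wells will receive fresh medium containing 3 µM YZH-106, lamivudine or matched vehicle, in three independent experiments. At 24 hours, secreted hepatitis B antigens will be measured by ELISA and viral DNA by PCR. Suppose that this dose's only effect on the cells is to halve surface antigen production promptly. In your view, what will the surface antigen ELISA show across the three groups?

The ELISA measures surface antigen accumulated since the medium change. Fewer cells could mimic an antiviral effect, but halving the signal within 24 hours would require substantial cell loss. The wells are equally seeded and the supposition excludes toxicity or slowed growth, so that explanation does not apply.

Antigen made before dosing could dilute the effect. Fresh medium removes what was already secreted, leaving only the intracellular pool in transit. With secretion taking roughly a few hours, that pool should add modestly to a full day's output, lifting the treated reading slightly above half without concealing the reduction.

Lamivudine inhibits reverse transcription, which produces viral DNA. Surface antigen in HepG2.2.15 cells is translated from RNA transcribed mainly from integrated viral DNA, and it is secreted mostly as subviral particles that need no reverse transcription. Lamivudine therefore has little means of lowering it in 24 hours.

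Within the assay's linear range, YZH-106 wells should read about half the vehicle value, perhaps roughly 50 to 60%, while lamivudine wells should read about the same as vehicle. That unchanged lamivudine signal is the expected result and would not indicate a failed control.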